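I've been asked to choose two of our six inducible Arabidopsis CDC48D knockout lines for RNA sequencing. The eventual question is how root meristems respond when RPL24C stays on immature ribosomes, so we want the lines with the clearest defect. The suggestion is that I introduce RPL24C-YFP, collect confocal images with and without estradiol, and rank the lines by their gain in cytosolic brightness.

That ranking could discard my best knockouts. Cytosolic RPL24C-YFP starts bright in meristems and drops when CDC48D goes, even though native RPL24C accumulates in cytosolic 60S fractions from knockout callus. I need YFP-NOG1-1, which does gain cytosolic signal. Three days after induction, I'll verify the knockouts and compare background-subtracted intensities with mock roots at identical settings. Since that is an indirect measure, evidence on RPL24C itself will have to come from 60S mass spectrometry. I'll sequence the two lines whose YFP-NOG1-1 gain most clearly exceeds control variation.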